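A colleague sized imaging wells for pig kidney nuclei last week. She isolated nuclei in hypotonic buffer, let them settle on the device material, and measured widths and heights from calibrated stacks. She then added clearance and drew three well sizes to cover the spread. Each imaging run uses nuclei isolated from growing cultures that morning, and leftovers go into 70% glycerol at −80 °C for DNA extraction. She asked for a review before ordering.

The design can go ahead as drawn. Fresh dimensions become misleading when the nuclei loaded into a device have been frozen in concentrated glycerol, since they can remain much smaller after dilution. Her wells receive nuclei isolated that morning, and the frozen leftovers never enter them. The nuclei she measured therefore have the same history as those she will load, and no shrinkage correction applies. She measured both dimensions on the right surface and allowed for variation, so she should place the order.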